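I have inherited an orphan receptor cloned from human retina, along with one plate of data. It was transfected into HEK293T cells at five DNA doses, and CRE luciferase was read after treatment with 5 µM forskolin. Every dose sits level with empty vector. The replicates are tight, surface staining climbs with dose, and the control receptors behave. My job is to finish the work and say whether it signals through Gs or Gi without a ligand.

More replicates won't settle this. The reporter gives me stimulation minus inhibition, and if the receptor drives both, extra DNA strengthens both sides. I need to tip that balance.

After running a forskolin curve on our cells, I'll repeat the titration at zero, submaximal and high forskolin, initially 0, 5 and 50 µM. Each reading gets divided by empty vector with the same cells, total DNA and treatment. A quiet cyclase favors seeing Gs and a busy one favors Gi, so a reversal would suggest both.

Then I'll remove each side. At submaximal forskolin, an upward shift with pertussis toxin supports Gi/o, and a dose-dependent climb above vector points to Gs. Gz would escape the toxin. In Gαs/olf knockouts compared with parental cells, lost stimulation supports Gs and new suppression supports Gi. If the knockouts barely answer forskolin, I'll add C-terminally truncated Gαs, which supports cyclase but cannot couple to receptors.

Known constitutive Gs and Gi receptors will check both interventions, and I'll confirm hits by G-protein dissociation BRET. For now, my entry reads "no net change at 5 µM."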